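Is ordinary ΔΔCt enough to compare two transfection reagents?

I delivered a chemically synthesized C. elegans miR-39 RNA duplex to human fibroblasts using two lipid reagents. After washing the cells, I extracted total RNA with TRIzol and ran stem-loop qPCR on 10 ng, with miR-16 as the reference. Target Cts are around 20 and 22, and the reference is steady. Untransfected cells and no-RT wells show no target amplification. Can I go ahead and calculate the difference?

Yes, the usual calculation is appropriate. These assays can overestimate a miRNA when the extract contains DNA encoding its precursor, typically after transfection with an expression plasmid. In that situation you would need DNase and a comparison of treated and untreated aliquots, because the unwanted signal mostly depends on reverse transcription and escapes a no-RT control.

You delivered synthetic RNA, however, and the human genome does not encode this worm miRNA. There is no precursor DNA for your target in the experiment, and the negative untransfected cells agree with that. Genomic DNA should also have a negligible effect on a reference as abundant as miR-16. You do not need to repeat the work with a digestion step.

Calculate ΔCt = Ct(miR-39) − Ct(miR-16) for each biological replicate, average within each reagent, and take 2^(−ΔΔCt). With similar reference values and efficiencies near 100%, your two-cycle difference is about fourfold. Report it with its uncertainty as cell-associated miR-39, since extraction also recovers duplex trapped in endosomes.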